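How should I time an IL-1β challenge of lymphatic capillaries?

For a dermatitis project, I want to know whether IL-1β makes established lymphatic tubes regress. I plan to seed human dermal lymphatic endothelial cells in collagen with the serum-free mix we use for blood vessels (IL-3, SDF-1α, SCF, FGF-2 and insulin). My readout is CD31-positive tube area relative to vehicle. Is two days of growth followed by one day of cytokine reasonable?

Your timing is fine, but you may have hardly any tubes to challenge. That mix leaves these cells largely as cords that seem to disassemble unprovoked.

Build the network by including 10 µM tubacin, 10 µM SB239063, 10 µM forskolin and 100 µM IBMX immediately after gelation. Branches with real lumens develop over 48–72 hours, and you can skip VEGF-C and phorbol ester. This comes from one lab's mostly qualitative work, so compare confocal sections against factors-only wells.

At 48 hours, add IL-1β in fresh medium with all factors and drugs, then fix a day later. As a positive control, give other wells 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin together, which overrides the drugs.

Expect no regression from IL-1β under these conditions, but don't conclude that lymphatics ignore it. Receptor expression might be low, yet the same drugs also shield blood endothelial tubes from IL-1β. To look for masking, withdraw the drugs from extra gels at 48 hours and compare cytokine with vehicle within that set.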